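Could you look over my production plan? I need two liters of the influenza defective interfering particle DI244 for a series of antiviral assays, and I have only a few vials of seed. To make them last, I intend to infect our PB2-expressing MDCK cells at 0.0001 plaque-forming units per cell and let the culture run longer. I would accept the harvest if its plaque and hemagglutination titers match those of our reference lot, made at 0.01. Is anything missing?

The figure that stands out is 0.0001. At that input, DI244 harvests look normal in both your acceptance tests, yet carry far less interfering RNA and are more than ten times weaker at suppressing virus. Your cells supply PB2, so one possibility is that particles without the defective segment multiply and fill out the count.

Infect at 0.01 instead, even if the seed then covers a smaller volume, and collect at the peak of plaque titer.

Next, change the acceptance test. Treat MDCK cells lacking PB2 with the new harvest, the reference lot or plain medium, using 125 μL per million cells in replicate wells. Challenge with standard virus at 0.01 plaque-forming units per cell, since a heavy challenge such as 10 makes good and poor lots look alike. After 24 hours, plaque the supernatants on cells lacking PB2.

An RNA measurement cannot replace this step, because lots with similar RNA can suppress differently. Accept the harvest if it cuts virus yield strongly and, within assay variation, at least as well as your reference.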